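Cells have a limited tolerance for what we do to them, and beyond it an experiment starts measuring its own damage.

Parasitologists use hydroxyurea to pause stem-cell division in liver flukes. After a long, high dose, the worms resume growing but dividing cells remain scarce, possibly having died. A true stem-cell gene may then be rejected because its activity never rebounds.

Neuroscientists customarily wait three weeks for a virally delivered calcium indicator to appear. Cerebellar interneurons near the injection can degenerate well before then, for reasons unknown, leaving little to record. Both procedures presume a harmlessness that needs testing.

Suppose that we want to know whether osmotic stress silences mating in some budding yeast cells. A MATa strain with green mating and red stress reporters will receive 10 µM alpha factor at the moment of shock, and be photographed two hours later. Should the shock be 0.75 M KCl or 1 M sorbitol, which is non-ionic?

The paired stimuli take the place of the drug or vector, and any yeast they kill would look silenced. Worse, dead yeast can fluoresce red, as though they had chosen the stress response.

The analogies cannot pick the safer solute. It is simply a fact, so far unexplained, that with this pheromone dose about a third die in the sorbitol and about 6% in the KCl. Choose KCl. Check the combined treatment at two hours with 0.01% methylene blue, and drop dead cells from the analysis on evidence other than their reporter colours.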